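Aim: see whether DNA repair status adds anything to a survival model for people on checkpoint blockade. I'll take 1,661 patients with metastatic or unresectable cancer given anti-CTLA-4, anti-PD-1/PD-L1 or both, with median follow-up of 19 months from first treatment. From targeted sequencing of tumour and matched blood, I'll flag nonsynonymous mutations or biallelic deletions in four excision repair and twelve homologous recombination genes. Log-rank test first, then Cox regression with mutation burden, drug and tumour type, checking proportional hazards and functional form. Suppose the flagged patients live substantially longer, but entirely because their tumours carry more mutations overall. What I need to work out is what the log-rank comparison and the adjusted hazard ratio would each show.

I picture a tumour cell accumulating mutations. Each is another chance to make a neoantigen and another chance to hit one of the sixteen repair genes. When treatment releases the T cells, they respond to the antigens, and under this supposition the repair flag simply travels with them.

Could the cell have changed between biopsy and first dose, leaving measured burden a poor stand-in? It may gain mutations, but it keeps its clonal ones, and the flag comes from the same specimen. A panel also estimates burden noisily, yet a chance hit in these genes says little more about true burden once the whole panel's count is known. With functional form being checked, I expect little residual confounding.

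I also consider that everyone received checkpoint blockade, so a marker of longer survival under any therapy could look like a marker of treatment benefit. That would matter for a claim about benefit, but the question here is whether the flag improves a survival model among treated patients, which this cohort can answer.

I expect the log-rank test to show significantly longer survival in flagged patients, with an unadjusted hazard ratio clearly below one. After adjustment, the flag's hazard ratio should move to about one, with a confidence interval probably spanning it, while higher burden remains associated with lower hazard. Repair status would add essentially nothing to the model, whether the repair defects caused the extra mutations or merely accompanied them.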